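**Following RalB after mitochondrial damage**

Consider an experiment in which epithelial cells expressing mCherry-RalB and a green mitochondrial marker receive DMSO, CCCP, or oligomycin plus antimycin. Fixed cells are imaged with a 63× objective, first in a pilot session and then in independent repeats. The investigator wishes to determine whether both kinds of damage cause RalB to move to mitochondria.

Inspect line profiles across mitochondria under each drug, and measure proximity in every group if any shows displaced peaks. Ral tends to encircle mitochondria after oligomycin plus antimycin, but to form puncta alongside them after CCCP. Manders coefficients and within-mask intensity can therefore make CCCP appear inactive. Dividing by a surrounding ring can even turn a gain into a loss, because the puncta enter the denominator.

To obtain a proximity index, convert each channel to a binary mask after median and top-hat filtering. Within a sliding square window, count mitochondrial pixels (m), RalB pixels (p) and their union (u). Average min(m/p, p/m) × (m + p)/(2u) over windows holding both signals. Equal neighboring areas score 0.5 despite having no overlap. Set the window size using pilot controls, then compare means from fresh experiments.

Support for this index is limited, and perinuclear clustering alone may raise it. Confirm that puncta lie closer to mitochondria than puncta placed randomly in the same region. Such closeness indicates nearby accumulation, without establishing membrane insertion.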